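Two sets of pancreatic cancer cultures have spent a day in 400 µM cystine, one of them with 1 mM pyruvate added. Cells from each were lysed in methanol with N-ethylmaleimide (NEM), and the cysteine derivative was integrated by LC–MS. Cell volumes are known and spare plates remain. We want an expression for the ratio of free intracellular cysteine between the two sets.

The treatment is itself a carbonyl that binds cysteine reversibly. Write F for free cysteine, P for pyruvate and B for their adduct, 2MTDC. At equilibrium, B = KPF.

NEM removes F, causing B to dissociate, so even mild capping yields a signal approaching F + B = F(1 + KP). Raising P can lower F while leaving this sum unchanged.

We therefore need a product that cannot revert. In living cells, dihydroxyacetone phosphate and glyceraldehyde-3-phosphate convert cysteine into the stable conjugates 1DC and 3GC. In a simple model, conjugate C forms at rate kFT, where T is its triose phosphate, and is lost at rate dC. At steady state, C = kFT/d. If T and d match between conditions:

F(treated)/F(control) ≈ C(treated)/C(control).

To obtain C, extract the spare plates in NEM-free 80% methanol, equalise for cell volume, run HILIC–MS, and divide each conjugate's area ([M+H]⁺ 194.0482) by its labelled standard's.

Test the assumptions by measuring triose phosphates and export into spent medium. Proportionality is not directly established, so report conjugate fold changes as surrogates, and check that they track medium cystine. Accumulation also blurs rapid changes.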